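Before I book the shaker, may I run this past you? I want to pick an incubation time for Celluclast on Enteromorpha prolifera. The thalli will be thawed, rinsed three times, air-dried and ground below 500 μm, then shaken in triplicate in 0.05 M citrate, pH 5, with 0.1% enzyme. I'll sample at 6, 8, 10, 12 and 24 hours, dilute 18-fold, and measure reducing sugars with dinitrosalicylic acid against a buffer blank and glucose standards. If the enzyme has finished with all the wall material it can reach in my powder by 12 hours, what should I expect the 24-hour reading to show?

I'd expect about the same reading as at 12 hours, within the scatter of your triplicates, assuming you run the shaker at the usual 50 °C or so for Celluclast. Once the accessible wall is used up, the released sugars simply stay in solution, and they are stable at pH 5. A little remaining cellobiose might be split and nudge the value upwards, but the curve should be essentially flat.

I do wonder about microbes, because rinsed, dried seaweed isn't sterile and they could eat your product. They would need to multiply to a dense population to make a dent, though, and 50 °C with pH 5 leaves ordinary seaweed flora little chance of that in a day. At 25 to 37 °C it could happen and pull the last point down, so book a shaker that heats.

Sugar already in the powder or enzyme preparation will raise the readings against a buffer blank, but that offset won't move the plateau in time. If 12 and 24 hours agree, choose the earliest sample that reaches that level.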